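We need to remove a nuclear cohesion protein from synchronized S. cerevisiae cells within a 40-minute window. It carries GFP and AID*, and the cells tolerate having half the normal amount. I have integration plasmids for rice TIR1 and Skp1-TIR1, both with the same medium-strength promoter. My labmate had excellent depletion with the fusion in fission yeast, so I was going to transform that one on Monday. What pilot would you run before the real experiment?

Make plain TIR1 your lead candidate. Your labmate's experience may not transfer, because in budding yeast the Skp1 fusion can weaken degradation. Expect nuclear clearance in roughly 20 minutes with plain TIR1 and roughly two hours with the fusion, which would miss your window. Plain TIR1 may cost about a third of the starting protein, but your cells can spare that. The fusion suits experiments that need a near-normal baseline and can wait.

1. Prepare the identical tagged strain with plain TIR1, with the fusion and with no receptor.
2. Measure background-subtracted fluorescence F without auxin, and calculate leak = 1 − F(receptor)/F(no receptor).
3. Add 1 mM NAA to all three in early log phase. The control reveals signal changes unrelated to the receptor.
4. Follow F(t)/F(0) every five minutes for 40 minutes, then every half hour to three hours.
5. Keep the least leaky design that clears the protein in time.

The timings rest on limited GFP reporter work, so let your own curves decide. Also compare cohesion in tagged and untagged cells without auxin.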